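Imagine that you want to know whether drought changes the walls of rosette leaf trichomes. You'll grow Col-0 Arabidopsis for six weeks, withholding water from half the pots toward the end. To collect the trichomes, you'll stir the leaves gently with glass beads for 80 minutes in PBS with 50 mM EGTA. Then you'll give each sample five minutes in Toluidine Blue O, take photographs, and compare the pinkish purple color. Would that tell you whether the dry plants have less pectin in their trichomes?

It wouldn't, and the chief trouble is those five minutes. Even from ordinary plants, most stirred trichomes are still colorless or weakly stained at that point. Vortex them off the leaf instead, and most are already pinkish purple. Wait about an hour, and both sorts have the color. That's a description of what you see down the microscope, with no measurements attached, but it tells you that you could blame drought, or the EGTA, for paleness that more time would remove.

Why the delay? Perhaps vortexing injures the wall and lets dye in. Perhaps the long soak in chelator alters some of the accessible pectin. We don't know. The late color argues against the pectin having been stripped wholesale, without proving that all of it stayed.

So first, and above all, stain your stirred samples for about an hour.

Second, put a separate aliquot from each treatment into Ruthenium Red. It stains evenly after stirring or vortexing and tells you that pectin is present, although it may miss a partial decrease.

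Third, test your own material. Divide a stirred preparation, vortex one half with beads for 3 × 30 seconds, and stain aliquots of both halves in Toluidine Blue O for 5 and 60 minutes. Faster color after vortexing means that handling matters and that stainable material survived the stirring. If both halves color at five minutes, the short stain will do for that material. If the stirred half colors only at sixty, keep the hour. If neither colors at sixty, check your dye and look at the Ruthenium Red before declaring the pectin gone.

Fourth, because you want to compare intensities, try 5, 30, 60 and 120 minutes on both the watered and the dry groups, and choose a time when both have leveled off. Whether that really makes their intensities comparable is still an open question.

Take your photographs at that shared plateau, then, and report any difference as a difference in staining. Don't claim that drought lowers pectin on this color alone.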